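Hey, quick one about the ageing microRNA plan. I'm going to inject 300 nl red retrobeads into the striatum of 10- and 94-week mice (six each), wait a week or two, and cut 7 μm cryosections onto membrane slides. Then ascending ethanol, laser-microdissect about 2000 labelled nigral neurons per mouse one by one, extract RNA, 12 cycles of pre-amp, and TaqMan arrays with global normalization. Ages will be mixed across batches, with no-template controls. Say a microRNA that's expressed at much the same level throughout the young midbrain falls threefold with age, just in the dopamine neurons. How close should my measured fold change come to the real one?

Let's start with what lands in the cap. A nigral dopamine cell body is roughly 15–20 μm across, so a 7 μm section through it is mostly that cell from top to bottom. We'll still collect a rim of neuropil and occasional bits of glia, where our microRNA hasn't changed. If those supply a fraction f of the young signal, our old-to-young ratio becomes (1 − f)/3 + f. At 5% we measure 2.7-fold, at 10% we get 2.5-fold, and at 20% about 2.1-fold. We'd need half the signal to come from neighbours to drop to 1.5-fold. Since we're cutting RNA-rich cell bodies individually, and this microRNA isn't enriched in the surroundings, roughly 5–20% seems reasonable.

Next, are we picking the same cells at both ages? Old brains contain lipofuscin, which can resemble red beads, and prolonged ethanol exposure can weaken the bead signal. But we'd have to mispick a sizeable share of cells to move the answer much, and nearly all nigral neurons projecting to striatum are dopaminergic. With brief ethanol steps and a look in a second channel, where lipofuscin also glows, that should be minor.

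Then we have amplification. Any assay-specific bias over 12 cycles should largely cancel between ages, and 2000 profiles should be enough for a reasonably expressed microRNA. Global normalization would only hide much of the fall if most microRNAs fell with it, which isn't the case we're imagining.

So we should come fairly close, with a modest underestimate. My rough expectation is about 2.5-fold, or 1.3 cycles against the true 1.6, with ordinary scatter of a few tenths of a cycle around that. We can run it as planned, keeping the outlines equally tight at both ages.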